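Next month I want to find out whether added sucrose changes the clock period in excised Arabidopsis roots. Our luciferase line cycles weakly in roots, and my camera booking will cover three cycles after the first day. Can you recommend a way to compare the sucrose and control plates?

Check whether the direction depends on how you measure period. It can in weak, three-cycle recordings from human MCF7 cells, and your roots deserve the same check. Test each de-trended trace for rhythmicity with an FFT-based test. Next, get separate periods from a damped cosine and from mean intervals between peaks, troughs, and upward and downward crossings of the mean. Permute plate labels 10,000 times per estimator and apply Bonferroni correction. With both groups reliably rhythmic, accept several significant, unopposed results as a direction. If significant results point both ways, show all five and claim neither.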